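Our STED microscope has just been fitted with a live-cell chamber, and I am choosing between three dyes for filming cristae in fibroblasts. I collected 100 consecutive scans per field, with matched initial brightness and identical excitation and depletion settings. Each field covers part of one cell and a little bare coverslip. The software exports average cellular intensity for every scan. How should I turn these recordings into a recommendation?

The usual approach is to normalize that exported average and pick the flattest curve, but this rewards dye that has left its target. Under repeated scanning, injured mitochondria can release dye into the endoplasmic reticulum (ER), where it still fluoresces. The average may even climb, and the wrong dye can come first.

Instead, build a new mitochondrial mask for each scan by applying Otsu thresholding to a gently smoothed copy. Use only the stretch over which masks retain dim mitochondria and reject ER. Shift the thresholds a little to test your conclusion, because this procedure is only a practical suggestion.

On the untouched scans, measure the mask mean M and coverslip mean B. Display [M(n) − B(n)]/[M(1) − B(1)] for scan n alongside the similarly corrected cellular average. Compare scans to 20% mitochondrial loss and retention at scan 100.

Then judge leakage by (O − B)/(M − B), where O is mean cytoplasmic intensity beyond a slightly expanded mask. Judge damage separately by when mitochondrial full width at half maximum has increased by a quarter. Recommend a dye that does well on all three.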